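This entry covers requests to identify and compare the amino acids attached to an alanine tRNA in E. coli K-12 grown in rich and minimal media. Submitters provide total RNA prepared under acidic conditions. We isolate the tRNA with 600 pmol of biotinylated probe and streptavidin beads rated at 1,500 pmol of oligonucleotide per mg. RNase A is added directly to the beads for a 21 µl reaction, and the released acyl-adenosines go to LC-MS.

The critical detail is that the beads remain in a digest of only 21 µl. At this scale, doubling an already sufficient pellet can remove more than half the signal, possibly by impairing digestion or retaining product.

1. **Measure out 0.5 mg of beads, with no extra for safety.** The rule is 1.25 × probe ÷ capacity, here 1.25 × 600 ÷ 1,500. Further beads add little capture. If a replacement stock has lower capacity, test less probe before accepting a larger pellet.
2. **Hybridize the probe with 250 µg of RNA.** Use 500 µl of 2× SSC, pH 4.8, for one hour at 50°C. The acidity protects the aminoacyl bond. Cool, capture and wash in that buffer to remove unbound RNA.
3. **Release the product.** Resuspend in 10 µl of buffer and add 11 µl of RNase A (1.5 U/µl in 200 mM sodium acetate). After ten minutes at room temperature, quench with 2.2 µl of 50% trichloroacetic acid.
4. **Centrifuge and take a fixed aliquot.** Add a fixed amount of leucine-enkephalin to track instrument response. Measure the remaining supernatant, since carried-over wash varies.
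5. **Normalize the LC-MS signal.** Add the 2′ and 3′ peaks, since both are product. Calculate (summed area ÷ standard area) × (total supernatant volume ÷ aliquot volume).
6. **Run no-RNase and unrelated-probe controls.** Both should lack product, showing that it comes from digestion of the selected tRNA.
7. **Verify the bead mass.** The margin is a starting point with limited support. Test 0.25, 0.5 and 1 mg in triplicate from one preparation, and select the smallest giving near-maximal signal.
8. **Answer weak peaks with more RNA.** This supplies more target without crowding the digest. Then fix RNA input and bead mass for both media, because signal need not be proportional to input and changed recovery can resemble changed charging.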